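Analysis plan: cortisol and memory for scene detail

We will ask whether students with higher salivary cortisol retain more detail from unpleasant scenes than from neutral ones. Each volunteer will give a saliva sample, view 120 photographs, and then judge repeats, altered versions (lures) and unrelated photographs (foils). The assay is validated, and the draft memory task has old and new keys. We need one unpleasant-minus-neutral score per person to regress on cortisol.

We will add a third key, "similar", before collecting data. Calling a lure "new" can reflect either a detected alteration or an original that was never retrieved, so a cortisol association with rejections could reflect forgetting.

For each person and category, we will compute P(similar | lure) − P(similar | foil), using that category's foils. The unpleasant-minus-neutral difference enters the regression. P(new | lure) − P(new | repeat) will be reported only for comparison. These indices can order the categories oppositely, so the choice could change the sign of the score we are trying to explain.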